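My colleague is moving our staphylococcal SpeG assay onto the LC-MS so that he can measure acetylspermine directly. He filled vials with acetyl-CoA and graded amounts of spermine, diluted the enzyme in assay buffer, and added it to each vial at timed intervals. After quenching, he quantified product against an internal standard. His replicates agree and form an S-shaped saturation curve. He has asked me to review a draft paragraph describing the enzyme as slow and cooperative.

Put spermine into every enzyme dilution, and repeat the series with acetyl-CoA as the last addition. SpeG has an allosteric polyamine site between its subunits, and filling it beforehand appears to prime the enzyme. Starting without polyamine can lower apparent efficiency by around three orders of magnitude and produce this very shape. A mass spectrometer inherits the problem because it arises in the reaction vial.

He should keep the stock in 4 mM spermine and the 40× working solution in 0.4 mM. He should then dilute twentyfold into twice each target concentration, allowing for 10 µM final carryover. No pre-incubation time is established, so he must extend it until rates level off. An equal volume of 2 mm acetyl-CoA solution (2 millimolar) starts each vial. Primed enzyme may turn over hundreds of times per second, so he should quench early enough to keep conversion near 10%.

I would hold the paragraph until he has compared Hill and hyperbolic fits for both addition orders under identical conditions. That will show how much priming itself contributes, which remains uncertain.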